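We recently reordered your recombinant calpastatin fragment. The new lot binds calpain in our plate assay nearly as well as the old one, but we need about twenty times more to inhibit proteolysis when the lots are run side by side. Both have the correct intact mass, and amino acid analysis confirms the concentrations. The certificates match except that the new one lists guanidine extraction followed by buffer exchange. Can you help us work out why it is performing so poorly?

The guanidine extraction is the likeliest cause. Calpastatin anchors to calpain through two flanking regions and blocks the active site with a central one, so it can bind well yet inhibit poorly. Although disordered, it may need local structure to position that central region, and buffer exchange may not restore it. This is uncertain for calpastatin, which usually tolerates harsh handling, and soluble aggregates that mask the inhibitory region could look the same. Neither intact mass nor amino acid analysis would reveal either defect.

I would check the possibilities in this order:

1. Look for aggregates by running both lots on size exclusion and testing the fractions for inhibition. Compare the lots directly, because even the monomer elutes early for its mass. Extra material near the void, with normal potency in the monomer peak, would settle it, and you could use that peak. If the monomer is also weak, put some old lot through 6 M guanidine and buffer exchange, keeping it below about 0.5 mg/mL. Lost potency in the recovered monomer would point to conformation, which another round of guanidine is unlikely to fix.

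2. Test for interference from the buffer. Spin some new lot through a 3 kDa filter and add the filtrate to the old lot and to calpain alone. Residual guanidine would more likely inhibit calpain than protect it, but if the filtrate changes either result, desalt the new lot thoroughly.

3. If neither check explains it, consider chemical damage in the inhibitory region. Incubate both lots under assay conditions and run a gel to look for clipping. Deamidation adds only 1 Da and aspartate isomerization adds nothing, so these need peptide mapping or an isoaspartate assay, and would mean replacing the material.

Please send us both lot numbers and your inhibition curves, and request a replacement made from soluble lysate by the original process, without denaturant, and tested for inhibition, since binding alone can hide the defect. You needn't finish these checks first. Meanwhile, use the old lot for critical experiments, since adding twentyfold more of the new one could introduce artifacts.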